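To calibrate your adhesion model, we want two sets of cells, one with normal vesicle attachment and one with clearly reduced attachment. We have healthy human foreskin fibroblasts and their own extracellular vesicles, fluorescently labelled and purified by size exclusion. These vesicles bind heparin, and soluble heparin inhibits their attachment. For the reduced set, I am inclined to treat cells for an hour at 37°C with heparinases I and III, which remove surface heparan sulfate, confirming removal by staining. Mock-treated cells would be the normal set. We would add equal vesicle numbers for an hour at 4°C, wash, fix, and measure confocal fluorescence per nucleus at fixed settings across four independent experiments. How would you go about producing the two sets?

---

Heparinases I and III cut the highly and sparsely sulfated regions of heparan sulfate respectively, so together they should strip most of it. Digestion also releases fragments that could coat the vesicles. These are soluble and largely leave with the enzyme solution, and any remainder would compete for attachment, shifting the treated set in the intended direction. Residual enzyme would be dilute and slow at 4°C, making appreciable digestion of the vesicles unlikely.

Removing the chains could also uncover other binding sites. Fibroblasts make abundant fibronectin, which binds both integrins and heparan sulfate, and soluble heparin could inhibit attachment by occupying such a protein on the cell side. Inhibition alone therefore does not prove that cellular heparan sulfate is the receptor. Nor does the vesicles' affinity for heparin prove it, because heparin is more heavily sulfated and binds more partners than the native chains. What would happen if those chains mostly stood in the way? Vesicles are generally negatively charged, so digestion could remove repulsion while exposing better sites. It could equally remove useful contacts, and the stated facts favour neither outcome. It took experiment to find, on limited evidence so far, that fibroblast vesicle attachment can rise about twofold or more despite being inhibited by heparin. This is not seen everywhere, so it needs checking in this preparation.

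Start with a small cold-binding comparison of digested and mock-treated cells, with removal confirmed by staining and a soluble heparin condition alongside. Set the confocal gain on the brightest sample, allowing for a severalfold increase. Use heparinase for the four experiments only if attachment clearly falls, and otherwise produce the reduced set with heparin. Two usable sets are likely, but it remains uncertain which way digestion will move the signal.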